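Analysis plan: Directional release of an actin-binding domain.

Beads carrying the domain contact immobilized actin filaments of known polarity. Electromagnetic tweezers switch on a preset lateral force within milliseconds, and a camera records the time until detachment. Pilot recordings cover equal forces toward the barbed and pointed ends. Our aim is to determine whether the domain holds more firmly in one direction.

Slow ramps will provide the primary comparison, because abrupt loading may itself produce directional lifetimes at equal forces. The evidence comes from one optically trapped dynein fragment, so we will check our own system.

We will raise force from zero at 5–6 pN/s in each direction. The detachment rate at each force will equal the measured loading rate times the rupture-force probability density, divided by the fraction surviving. We will compare these rates with step measurements on the same preparation, direction by direction. Asymmetry confined to steps will be labeled protocol dependent.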